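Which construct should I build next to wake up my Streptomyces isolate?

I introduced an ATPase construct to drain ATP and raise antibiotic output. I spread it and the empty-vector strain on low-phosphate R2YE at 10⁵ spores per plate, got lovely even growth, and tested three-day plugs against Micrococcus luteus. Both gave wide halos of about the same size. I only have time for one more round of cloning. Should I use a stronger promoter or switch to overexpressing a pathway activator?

Best answer: Hold off on cloning and replate at about 10³ spores per dish. Crowding can trigger antibiotic production by itself, probably by exhausting nutrients. Your empty-vector strain may already be short of energy, which would hide a working construct.

Dilute both stocks to 10⁴ viable spores per mL and spread 100 µL on 20 mL of R2YE without added phosphate in 9 cm dishes. Take plugs from similarly covered areas after 72 hours at 28 °C. Evidence for this density effect is limited and labs report mixed results, so run 10⁴ and 10⁵ spores alongside to see whether your control switches on. You want reproducible growth with small control halos. Also weigh dried mycelium from parallel cellophane cultures, since extra growth can widen a halo.

If the construct now wins, and does so again independently, keep it. If the halos still match, compare extracts of mycelium and agar on one LC-MS instrument. Diameter tracks the logarithm of concentration, and matching halos can conceal tenfold differences in individual compounds. Redesign only if that comparison is negative too.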